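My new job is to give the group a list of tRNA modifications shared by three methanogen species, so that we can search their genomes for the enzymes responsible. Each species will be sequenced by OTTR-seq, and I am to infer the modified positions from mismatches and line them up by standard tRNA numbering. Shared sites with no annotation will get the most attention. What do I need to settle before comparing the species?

These data arise when a reverse transcriptase meets a modified nucleotide and sometimes inserts the wrong partner. It also makes mistakes on ordinary nucleotides, so every rate includes some background. In archaeal OTTR-seq, G and C positions with no known modification show more mismatches than A and U, probably through error inherent to those bases. They often get past 5% and a base-specific significance test.

That matters for my comparison. With a flat 5% rule, a conserved G could scrape through in all three species, and we could go hunting for an enzyme that doesn't exist. Small p-values won't protect us, as enough reads make any consistent excess over the test threshold significant. So the calls have to come first.

1. I'll keep mature tRNA reads and divide mismatches by coverage at each position.
2. Within each species, I'll find the 75th percentile of rates for each reference base, test every site against the matching value with a beta model, and adjust for multiple testing.
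3. I'll select well-covered positions established as unmodified, away from known modifications. For a species with too few, I'll request unmodified transcripts put through the same preparation.
4. For each base, I'll calculate the fraction of these controls with adjusted p below 0.05 and a rate over 5%. This is the deciding step, and each species gets its own check.
5. If all four backgrounds are well beneath 5%, that cutoff stays. If G or C passes clearly more often than A and U, its cutoff goes to 10% as a first attempt, with A and U left at 5%.
6. Significant sites above their cutoff become high-confidence. Those below remain candidates, a mixture of real and false calls.

I won't score a missing call as absence, since modifications such as pseudouridine barely register. The enzyme search will begin with sites that are high-confidence in all three species.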